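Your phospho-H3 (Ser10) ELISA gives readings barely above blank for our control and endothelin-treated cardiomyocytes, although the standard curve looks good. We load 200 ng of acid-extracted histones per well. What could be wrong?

Most likely, 200 ng contains too little phospho-H3 to detect. Cardiomyocytes rarely divide, and endothelin modifies only a small fraction of their H3. Your standard curve shows that the detection reagents work, but doesn't test sample preparation.

- To address low abundance, try 0.5, 1 and 2 µg per well, within the protocol's limits. Harvest 10 to 30 minutes after 100 nM endothelin, as the response can be transient.
- Phosphate may be lost before the acid step. Work on ice with fresh phosphatase inhibitors covering PP1 and PP2A in the wash and lysis buffers.
- Residual acid can prevent antibody binding. Check that the diluted extract is near neutral, and neutralize or buffer exchange it if needed.
- Other proteins may inflate your histone estimate. Check for strong histone bands on a Coomassie-stained 15% gel.

To distinguish these in one run, include your extract spiked with standard, plus histones prepared identically from dividing cells treated overnight with 100 ng/mL nocodazole. Poor spike recovery indicates buffer interference. Good recovery with a blank nocodazole sample points to extraction or phosphate loss. If both work, your samples are probably below the detection limit.

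If higher loading doesn't help, use immunofluorescence with a cardiomyocyte marker, which also lets you exclude dividing fibroblasts. A phospho-ERK blot at five minutes will confirm that the endothelin worked.

If ERK responds but Ser10 stays flat, the phosphate could be on tails dimethylated at Lys9, which many phospho-Ser10 antibodies miss. Evidence for that response is mixed and may not apply to cardiomyocytes, so check with parallel blots using conventional and peptide-validated H3K9me2S10ph antibodies.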